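Dear student,

A flow cytometry gate is meant to collect every cell of one type. For Thetis cells, immune cells in mouse lymph nodes, it usually demands a signal for the protein RORγt. Yet one subset makes so little that, in young mice, roughly half its members go uncounted.

Microscopists meet something similar when they accept an inhibitory synapse only if it shows the scaffold protein gephyrin. Real synapses on cell bodies fail this test more often than those on dendrites, so the cell body's share reads low. Both definitions suit conspicuous members and shut out a particular kind of inconspicuous one.

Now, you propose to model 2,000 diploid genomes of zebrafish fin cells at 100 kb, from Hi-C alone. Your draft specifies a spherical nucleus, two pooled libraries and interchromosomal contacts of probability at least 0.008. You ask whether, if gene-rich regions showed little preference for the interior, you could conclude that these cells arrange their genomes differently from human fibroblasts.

Your 0.008 is the gate, and rare contacts between chromosomes are the dim cells and unstained synapses. There is one difference. Missed synapses lower a tally, which a measured detection rate can correct, whereas missing contacts shift the whole structure, so you would have to rebuild. I suspect that a flat radial profile could come from your cutoff and be mistaken for a species difference.

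In fibroblast models of 1,000 genomes at 200 kb, 0.008 discards contacts needed for correct radial positions. One must go to about 0.002, since contacts present in only a few structures collectively place the chromosomes. That figure comes from idealized simulations and may not transfer to your design. Treat one fish population as truth, simulate its contact map, and rebuild it three times at each of several cutoffs, including 0.002 and below. Use one that recovers the known profiles, and check some loci by imaging before claiming that fish differ.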